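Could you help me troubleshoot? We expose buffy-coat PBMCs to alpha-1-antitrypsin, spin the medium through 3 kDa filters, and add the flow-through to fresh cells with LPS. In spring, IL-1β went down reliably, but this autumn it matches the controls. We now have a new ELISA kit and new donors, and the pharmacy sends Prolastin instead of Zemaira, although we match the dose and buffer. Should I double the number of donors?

Hold off on recruitment, because the product change is the likeliest explanation. This activity goes with the protein's free Cys232 thiol. Zemaira is purified with a reducing step and is thiol-rich, while Prolastin is thiol-poor, and matching buffers will not uncap its cysteine. A flat result is what I would predict. Reports favoring oxidized protein in ATP-triggered release do not apply here.

1. Obtain Zemaira, ideally the spring lot. Buffer-exchange both products and measure thiols fluorimetrically. Divide the blank-corrected concentration by protein concentration, about 77 µM at 4 mg/ml.
2. Split each donor's cells between products at 4 mg/ml for 30 minutes, serum-free. Filter and read thiols immediately. There is no validated cutoff, so use the active lot as your reference.
3. Prepare untreated-cell, oxidized-protein and cell-free protein filtrates, which should all be inactive.
4. Give fresh cells each filtrate plus 1 µg/ml LPS, and measure secreted IL-1β after six hours with your new kit.

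If Zemaira restores suppression, size the cohort from that pilot. Existing evidence is too thin to exclude a small Prolastin effect, so retain it as a comparator.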